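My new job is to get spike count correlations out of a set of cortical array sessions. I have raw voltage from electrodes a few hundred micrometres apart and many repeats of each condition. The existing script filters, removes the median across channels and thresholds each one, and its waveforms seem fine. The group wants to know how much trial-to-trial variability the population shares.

I need to know that joint events are really spikes. Residual shared background can cross threshold on many channels together, raising correlations behind respectable waveforms. That means whitening before detection. I'll compute W = (C + εI)^(−1/2) from the channel covariance C, keeping ε small, and locate whitened events above 3σ in magnitude. Then I'll redo C on the unwhitened voltage with those excluded, so that spikes don't shape it, apply the new W everywhere and try −6σ. With so little evidence behind this, I'll compare coincidences and correlations before and after, at matched rates.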